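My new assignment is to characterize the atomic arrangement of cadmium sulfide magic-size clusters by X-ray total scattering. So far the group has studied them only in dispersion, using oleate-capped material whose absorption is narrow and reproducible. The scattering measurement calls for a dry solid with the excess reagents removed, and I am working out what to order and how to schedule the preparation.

Phenylacetic acid goes at the top of my order. Simply precipitating our usual material is tempting, but the cleanup itself can produce quantum dots from oleate clusters. I would then mistake their longer-range order for part of the cluster. Building the cadmium precursor with phenylacetate should avoid that, and oleate can stay in use for solution kinetics.

I need time to adapt the heating and test minimal washing. Not every lab sees the same behavior, and the benefit is unquantified, so I will take a spectrum at every stage from crude mixture to dry solid. I am looking for a fixed band about 10 nm wide and no growth at longer wavelengths. Concentrated oleate material with aprotic washes could be a fallback if it met the same standard.

The schedule also needs set temperatures from vacuum drying through storage to measurement. Dryness does not lock the isomer, since 15 °C can yield the 311 nm form and 50 °C the 322 nm form. I will time that change, keep the wait much shorter and confirm the spectrum after scattering.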